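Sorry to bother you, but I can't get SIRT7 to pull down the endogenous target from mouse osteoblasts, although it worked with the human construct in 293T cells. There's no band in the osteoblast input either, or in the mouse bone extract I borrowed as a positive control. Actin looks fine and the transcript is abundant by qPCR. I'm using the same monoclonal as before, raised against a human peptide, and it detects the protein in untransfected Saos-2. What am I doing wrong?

Your antibody most likely doesn't recognise the mouse protein. It detects endogenous human protein but fails on both mouse samples, and a single amino acid difference can abolish a monoclonal's binding. Your pull-down may even have worked, so keep any leftover eluates and membranes.

1. Align the immunogen peptide with the mouse protein and check the datasheet for tested mouse reactivity. If the peptide is proprietary, ask the supplier to compare them.
2. Get an antibody validated on mouse samples, ideally with a knockout control. Run 30 to 50 µg each of osteoblast lysate, bone extract and Saos-2 lysate. If the mouse bands appear, reprobe your pull-down.
3. For a definitive test, express the tagged mouse target in 293T cells. A band with the tag antibody but no matching signal with your monoclonal confirms the species problem.

If the monoclonal does recognise the mouse version, the protein is probably poorly extracted or scarce, despite the abundant transcript. Lyse osteoblasts directly in hot SDS sample buffer and compare that with your usual lysate. A band only in the SDS sample points to extraction, so use Benzonase and 300 mM NaCl, then dilute to 150 mM for binding. If both are blank, try 10 µM MG132 for four hours to check for rapid turnover.

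Should no suitable antibody exist, mass spectrometry of the SIRT7 and control eluates can identify the endogenous target. Expressing a tagged target in osteoblasts is cheaper, though it no longer tests the endogenous protein.

If the input band appears but the pull-down stays blank, try 10 mM nicotinamide on the osteoblasts for 24 hours before lysis to inhibit their sirtuins, with untreated cells alongside. An endogenous substrate may already be deacylated and bind SIRT7 poorly, even when the overexpressed version binds well.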